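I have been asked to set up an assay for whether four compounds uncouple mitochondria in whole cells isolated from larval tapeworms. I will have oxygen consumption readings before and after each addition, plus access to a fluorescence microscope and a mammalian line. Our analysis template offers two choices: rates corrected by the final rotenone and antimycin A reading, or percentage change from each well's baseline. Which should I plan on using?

I should keep the inhibitors, but choose corrected rates only after seeing them work. Larval tapeworm cells can go on respiring through both drugs, and the correction would then remove the signal I want. Nobody knows why, and the scant evidence comes from one *Echinococcus multilocularis* strain, so I cannot predict how mine will behave.

I will give FCCP-stimulated wells vehicle, the usual dose or ten times as much, and watch for an hour. Cell-free wells and our mammalian line, with identical stocks, will be my controls. If both cell types ignore the drugs, I need fresh stocks and an injection check. If my cells drop to a clear floor that an uncoupler cannot raise, I can subtract at that dose and time.

If only the mammalian line drops, I will use 100 × (after − before) / before against vehicle, with baselines well above cell-free readings. That gives no absolute mitochondrial rate. I will count a compound as an uncoupler only if the same concentration also dims the membrane potential dye TMRE.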